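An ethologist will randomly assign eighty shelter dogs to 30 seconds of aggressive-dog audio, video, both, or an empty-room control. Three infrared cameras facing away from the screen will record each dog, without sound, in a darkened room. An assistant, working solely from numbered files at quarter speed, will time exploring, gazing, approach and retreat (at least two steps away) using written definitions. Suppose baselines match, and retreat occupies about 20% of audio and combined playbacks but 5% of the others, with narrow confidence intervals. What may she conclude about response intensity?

Let's start with what timed behaviour coding needs: visible, distinct acts and a scorer who cannot tell which treatment was given. Two steps away is a large movement that infrared video at quarter speed should show well. Our difference is about six seconds against one and a half, so expectation would have to add more than four seconds per dog in just the right groups. The files are numbered and silent, and the screen is out of view. Reflected light might reveal that a video was playing, but it would not distinguish combined playback from video alone, where we see the full difference. A generous scoring habit would apply across groups. We can set observer bias aside as the explanation.

Next, playback equipment is built for human senses, and we are assuming that it conveys the same thing to dogs. A flat, odourless image may be a weak stand-in for a dog, while a sudden sound may prompt retreat regardless of its meaning. Either effect could be substantial, so our claim must concern these recordings. Neither undermines the measured difference between them.

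Finally, duration works as an intensity measure when we compare the same behaviour over the same interval, as we do here. It does not measure fear directly, since a frightened dog may freeze.

With random assignment, matching baselines and narrow intervals, she may conclude that the audio caused a stronger retreat response, about four times as much time or 15 percentage points more, with or without video. Video alone produced no more retreat than the control, and adding it to audio produced no appreciable enhancement. Attributing that effect specifically to aggressive content would take a matched non-aggressive sound.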